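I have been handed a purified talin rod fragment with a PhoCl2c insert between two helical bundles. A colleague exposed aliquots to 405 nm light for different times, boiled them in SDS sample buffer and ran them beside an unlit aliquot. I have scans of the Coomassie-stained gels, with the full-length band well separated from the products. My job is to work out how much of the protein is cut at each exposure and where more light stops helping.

Cutting a backbone and separating the pieces are different events, so I need to know which one my readout requires. In a living cell, a load-bearing link is lost only when its halves part, and I could not assume that tension would make PhoCl2c release quickly. For that job I would split talin with AsLOV2 V416L and Zdk2 and disconnect it with weak 458 nm pulses.

These aliquots, though, were boiled in SDS. Denaturation separates the pieces of every cut molecule, whether or not they would have stayed together when folded. Ordinary densitometry answers the question, and the construct can stay as it is.

I will check that the bands are unsaturated, subtract background and normalize each full-length band to the total protein in its lane. The fraction cut is then 1 − (normalized lit band/normalized unlit band). I will confirm that products of the expected sizes appear, plot the fraction against exposure and choose the shortest exposure on the plateau. I will report the result as cleavage yield.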